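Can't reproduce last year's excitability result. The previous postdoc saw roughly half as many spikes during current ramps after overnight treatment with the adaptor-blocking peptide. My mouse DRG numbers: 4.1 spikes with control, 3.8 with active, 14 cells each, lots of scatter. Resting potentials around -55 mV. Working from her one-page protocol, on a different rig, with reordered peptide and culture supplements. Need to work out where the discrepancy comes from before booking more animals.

My best bets are a less active peptide batch or less sensitized neurons, although 14 scattered cells per group could miss a real effect. Check whether your confidence interval, accounting for animals, excludes a halving.

- Compare peptide certificates for sequence, uptake tag, modifications, purity and net content. Get LC-MS and make fresh aliquots.
- Compare her raw control traces with yours. If hers fired much more, suspect culture conditions, especially NGF, serum and days in vitro, or different cell sizes.
- Match ramp amplitude, duration, temperature and prepulse voltage from her files. Resting at -55 mV is reasonable, but inactivates much of Nav1.7.

Ask her what the protocol omits, especially any stimulant or nerve injury, since blocking Nav1.8 binding to ankyrin-3 may do little in resting neurons. Then test old peptide, new peptide and control blind in one shared prep. If that's your target, give half the coverslips 250 µM 8-Br-cAMP for 30 minutes just before recording. If only the old works, replace the batch. If neither works or none remains, try her supplements and rig before sizing a repeat by animal.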